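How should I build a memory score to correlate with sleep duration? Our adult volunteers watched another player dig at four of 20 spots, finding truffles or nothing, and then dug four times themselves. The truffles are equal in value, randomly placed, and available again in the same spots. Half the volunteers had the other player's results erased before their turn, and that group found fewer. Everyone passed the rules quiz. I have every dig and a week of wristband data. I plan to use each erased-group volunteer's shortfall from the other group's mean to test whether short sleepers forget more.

Find out how each volunteer played before you bring in sleep. Erasing a demonstration can lead a minority to repeat every dig, including the empty ones, and passing a quiz does not rule this out. These people have retained all four locations, yet your score could rank them among the most forgetful. A handful could drive the whole correlation.

1. For every round, count the shown truffles passed over (M) and the shown empty spots dug again (F). Plot each person's two rates and look for a separate cluster.

2. Mark rounds that match all four demonstrated digs, leaving out demonstrations with four truffles. Separately mark rounds that avoid all four, leaving out demonstrations with none.

3. Label someone a habitual copier or avoider if the pattern covers at least half their eligible rounds. Compare the proportions between groups, inspect the distribution, and try other cutoffs. This classification matters most for your question.

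4. Check against luck. Someone who remembers only the h truffles and guesses the rest matches with probability 1/C(20−h, 4−h), where C counts combinations. With two truffles, that is 1/153.

5. Plot errors against h, checking that both groups saw a similar mix. Copiers do worst after poor demonstrations and make no errors after perfect ones. People who forget truffles omit some even then.

6. Score expected truffles lost as (1−p)M + pF, where p is the chance that an undemonstrated spot pays. Report the group gap with and without copiers. If it mostly vanishes, your shortfall mainly reflects that subgroup.

Now relate sleep to copying status, and separately to losses among non-copiers, alongside the result for the whole erased group. Treat the split as descriptive, because erasure affects who copies.

The digs cannot tell you why someone copied. They might have saved effort, assumed it was a recall test, or remembered places without outcomes. Before claiming that short sleepers forget more, test place and outcome recall separately and ask people what they were aiming for.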